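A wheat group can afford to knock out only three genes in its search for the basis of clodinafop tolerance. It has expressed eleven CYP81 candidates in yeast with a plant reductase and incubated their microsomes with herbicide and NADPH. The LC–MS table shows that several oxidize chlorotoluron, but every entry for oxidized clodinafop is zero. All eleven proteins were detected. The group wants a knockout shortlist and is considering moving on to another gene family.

The shortlist depends on what produces a zero. Roughly, product = active enzyme × average turnover under the assay conditions × time. The table records zero whenever that amount falls below detection.

Detecting protein does not establish how much is active. Chlorotoluron oxidation shows function, but says nothing about turnover of clodinafop. Nothing here therefore shows that these microsomal conditions could reveal a clodinafop oxidizer.

Changing format changes both conditions and time. Some wheat CYP81s give no clodinafop product in microsomes yet form small amounts in living yeast. Longer exposure might explain this, but that is untested. Cells are not always better, since they can miss nicosulfuron oxidation that microsomes reveal.

It follows that the group should fill the gap before choosing genes:

1. Feed clodinafop to induced cultures of all eleven strains and empty-vector yeast for 24 hours.
2. Include a known clodinafop oxidizer, if available, in each format.
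3. Compare supernatants by LC–MS for oxidized products above the empty-vector background.

Shortlist producers, without treating peak sizes as specific activities. If no clodinafop control works, the remaining zeros stay unresolved and cannot exclude the family.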